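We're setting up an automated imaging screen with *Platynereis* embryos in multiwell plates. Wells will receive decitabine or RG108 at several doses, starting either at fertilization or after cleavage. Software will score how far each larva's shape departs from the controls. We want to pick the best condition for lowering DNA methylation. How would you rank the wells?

Rank conditions by measured methylation loss, and count the shape score as a cost. Images alone could award first place to a treatment that is merely toxic, as cytidine analogs harm early embryos of another annelid, *Owenia*, while removing little methylation.

In *Platynereis*, decitabine after cleavage removes over half the methylation at assayed sites, but the larvae later die. RG108 gives no detectable loss. Add zebularine and GSK-3484862 as candidates, remembering that the latter's success in *Nematostella* isn't established for annelids.

Plate replicate batches with matched solvent wells. Image cleavage, gastrulation, organ formation and survival, following larvae beyond collection time. Pool siblings from each condition and batch for shallow enzymatic methyl sequencing, including methylated and unmethylated conversion controls. Calculate control minus treated, both absolutely and relative to control, and plot it against harm.

Discard conditions without loss. Advance one that combines loss with normal development, sizing the follow-up accordingly. If every effective condition damages larvae, treat toxicity as a confound and advance one only alongside a second method.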